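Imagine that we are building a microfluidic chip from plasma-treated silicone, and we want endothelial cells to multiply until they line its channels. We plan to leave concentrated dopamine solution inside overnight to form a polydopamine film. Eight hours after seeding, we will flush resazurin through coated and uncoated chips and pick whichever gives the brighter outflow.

That early winner may lose later. On plastic, heavy polydopamine anchors human mesenchymal stem cells more firmly but slows their division, so viability signal starts above control and sinks below it at 24–72 hours. The decrease reaches endothelial cells and treated silicone too. Labs disagree in their results, so check your chips. Measure blank-corrected fluorescence and count nuclei at about 6, 24 and 72 hours, always against uncoated channels. Since lining a channel takes growth, begin with a light film, or graft collagen onto a heavy one.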